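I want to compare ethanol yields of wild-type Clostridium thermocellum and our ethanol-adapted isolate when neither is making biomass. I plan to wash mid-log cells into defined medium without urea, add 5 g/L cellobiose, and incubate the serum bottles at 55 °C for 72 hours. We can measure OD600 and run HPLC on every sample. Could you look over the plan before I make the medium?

Keep the urea and stop growth by limiting sulfur. Without nitrogen, expect fermentation to stall after about 24 hours with half the cellobiose left, possibly because pyruvate-forming enzymes need ammonium. You would underestimate what the cells can do.

1. Omit sodium sulfate, replace bulk magnesium or ammonium sulfate with the chloride, and cut cysteine from 0.1 to 0.01 g/L. Deoxygenate carefully and add no sulfide.
2. Wash anaerobically and resuspend at OD600 0.6 to 0.7. Include complete-medium and sugar-free, sulfur-limited controls.
3. Allow about one doubling, then take the start of the OD plateau as time zero.
4. Measure cellobiose, glucose, ethanol, acetate and lactate. Fermented cellobiose equals moles consumed minus half the moles of glucose released. Divide ethanol formed by this amount to get the yield.
5. Report rates by interval, because they fall quickly at 55 °C, and describe the cells as sulfur-limited.

These concentrations are not established optima. Pilot both strains to confirm that products keep rising beyond a day, and supply more cellobiose if little remains at the plateau.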